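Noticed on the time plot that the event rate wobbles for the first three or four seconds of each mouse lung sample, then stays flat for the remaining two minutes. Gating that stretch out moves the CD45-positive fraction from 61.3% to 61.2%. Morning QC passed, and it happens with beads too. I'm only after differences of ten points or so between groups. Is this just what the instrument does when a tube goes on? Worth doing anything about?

Yes, that's normal. The sample stream takes a few seconds to settle after a tube goes on, and many instruments briefly boost the flow to get the sample to the flow cell. Seeing it with beads confirms that it comes from the fluidics rather than your lung prep, and a shift of 0.1 points is irrelevant when you're looking for ten.

Your existing data are fine as they are. If you'd like to tidy things up, either of these is enough:

1. Put a time gate in your analysis template that drops the first five seconds, and apply it to every sample. It costs only about 4% of the acquisition.
2. Let each tube run for five to ten seconds before you press record.

If you calculate absolute counts, take the cells and the counting beads or measured volume from the same time window.

I'd only look further if the wobble starts lasting much longer, or you see mid-run gaps or fluorescence drifting with time. With lung, that usually means a partial clog, which a rinse and refiltering the sample through 40 µm mesh should fix. With two flat minutes per tube, you can carry on as you are.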